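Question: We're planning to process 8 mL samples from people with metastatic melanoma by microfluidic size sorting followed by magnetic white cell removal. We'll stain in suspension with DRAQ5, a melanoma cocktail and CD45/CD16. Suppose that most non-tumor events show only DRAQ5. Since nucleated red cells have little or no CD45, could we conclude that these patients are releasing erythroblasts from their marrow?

Best answer: You would be identifying something by elimination, which works only if your list of candidates is complete. Yours contains only whole cells. A fragment big enough to sort as a cell, but missing its outer membrane, cannot be caught by depletion antibodies or marked by surface stains, so it falls into whichever category is defined by negatives.

In your product that means bare nuclei would be booked as erythroblasts. Limited evidence puts them at around two thirds of such double-negative events, so you could infer a marrow disorder from a severalfold overcount. Some patients really do have many erythroblasts, but this panel can't say which.

As it stands, write "probably a mixture led by bare nuclei, with fewer erythroblasts, unconfirmed." To go further, add glycophorin A, CD41 and fluorescent concanavalin A, a lectin that binds the nuclear envelope. Establish its cutoff with whole cells and purposely isolated nuclei. Call an event an erythroblast only if glycophorin A is its sole class marker, and a bare nucleus if the lectin is, checking for absent cytoplasm in brightfield. Then compare erythroblasts per milliliter with healthy blood handled identically.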